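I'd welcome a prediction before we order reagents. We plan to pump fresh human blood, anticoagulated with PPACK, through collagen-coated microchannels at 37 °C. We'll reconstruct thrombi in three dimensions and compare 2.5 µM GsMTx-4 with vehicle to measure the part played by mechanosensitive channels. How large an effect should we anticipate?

Before guessing a size, notice that you're equating what a blocker removes with what its target supplies. Those diverge whenever the blocker also dampens another process driving the response. Neuroscientists meet this when T-type calcium channel blockers also lower a dendrite's voltage spike, which probably reduces entry through other channels and flatters the T-type share.

Your peptide also dampens P2X1, cutting this ATP-gated channel's calcium response by about 40%. Enzymes in whole blood clear ATP and keep P2X1 responsive, and it helps thrombi grow. You might lose around half to two-thirds of the volume, though the evidence for that size is thin, and calling it all mechanosensitive risks an overestimate.

Order NF449 as well, and use it at 1 µM to block P2X1 completely. Run each donor's blood with vehicle, GsMTx-4, NF449 and both. Expect NF449 alone to remove roughly a third, and the combination to go lower still. Your result is the gap between those last two arms. Express it as a percentage of both the NF449 volume and the vehicle volume, labelling each denominator.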